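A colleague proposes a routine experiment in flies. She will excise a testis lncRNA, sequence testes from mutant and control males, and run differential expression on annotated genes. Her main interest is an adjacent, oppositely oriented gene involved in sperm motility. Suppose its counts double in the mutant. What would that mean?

Calling the doubling derepression would credit the lncRNA with something the excision might have created. In mouse embryos, a Hotair deletion lets transcription run into a divergent neighbor, so check for that in these flies.

Using testes matched for age, dissection and background, plot each strand's unique coverage through both flanking genes in both genotypes. Look for mutant-only signal running from the breakpoint to the motility gene, and verify continuity by strand-specific RT-PCR. If present, list it as a candidate cause and report the doubling as this excision's effect.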